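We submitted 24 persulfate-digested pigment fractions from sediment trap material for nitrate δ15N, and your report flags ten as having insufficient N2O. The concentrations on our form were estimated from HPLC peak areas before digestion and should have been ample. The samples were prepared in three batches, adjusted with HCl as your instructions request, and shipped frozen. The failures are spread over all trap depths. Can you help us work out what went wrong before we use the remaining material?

The likeliest explanation is that those ten digests contain less nitrate than estimated, because HPLC areas show how much pigment you had, but not how much was converted. The other main possibility is that the nitrate is there but the digests inhibited our bacteria. Please hold the remaining pigment until we know which.

First, match the failures to your three batches. Clustering would suggest a reagent, heating or acid addition problem, while scatter would suggest drying, leaking caps or individual pH adjustment. Then measure nitrate and pH in leftovers from the failed digests and a few successful ones. Chemiluminescence or a small-scale vanadium/Griess assay needs very little sample.

If nitrate is low, suspect residual HPLC solvent consuming the oxidant, too little base, or a pigment film that never dissolved. Check each batch's NaOH concentration, since pigment rings seem to need a large excess to convert fully. Dry the fractions completely as thin films, sonicate in 0.5 mL of fresh 0.05 M persulfate in 0.5 M NaOH, and heat tightly capped at 121 °C for an hour. They should still be alkaline afterwards. If the largest fractions failed, digest less material, since coeluting lipids also consume oxidant. Strong base alone may not suffice for trap extracts, so give them six hours of UV in dichloromethane before drying, unless splits give the same yield and δ15N without it.

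If nitrate is as expected, look for a pH outside the range in our instructions. These small digests are easy to overshoot with HCl, and readjusting with low-nitrogen NaOH may rescue them. If the pH is right, check for leftover oxidant with starch-iodide paper, which would suggest underheating and call for reheating under alkaline conditions. Also confirm that the submitted concentrations allowed for the proportion of each peak collected and the final volume, including acid.

Send us the batch assignments and we'll check them against our run order and standards to exclude a problem at our end. If you can't measure nitrate, we can spike a failed digest with standard, where normal spike recovery means missing nitrate and poor recovery means inhibition. Merely dilute digests may only need a larger injection, but incomplete ones should be redone because their δ15N may be biased. Before redigesting, confirm about 90% recovery on a chlorophyll standard taken through your whole procedure, alongside blanks.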